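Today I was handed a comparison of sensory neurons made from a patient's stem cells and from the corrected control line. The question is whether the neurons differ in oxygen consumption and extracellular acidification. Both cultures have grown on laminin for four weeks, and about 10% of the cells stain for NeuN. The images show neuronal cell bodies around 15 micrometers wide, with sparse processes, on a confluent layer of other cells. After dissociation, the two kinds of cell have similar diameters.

Enrichment is the obvious plan, and I only need to consider whether it would be wasted work. It can be in overnight adult rat dorsal root ganglion cultures, where a few huge neurons can dominate both readouts. There I would wash the neurons off bare plastic just after plating and assay the remaining cells to check.

My neurons, though, are no bigger than their neighbors, which outnumber them nine to one. Nothing suggests that this confluent layer contributes negligibly, so I will enrich as usual.

I will differentiate both lines in parallel, apply the same neuronal enrichment to each, and replate at matched densities on coated assay plates. After equal recovery periods, both lines will go on one run with identical injections and cell-free background wells. I will then count nuclei, confirm high and comparable neuronal purity, and normalize the corrected rates to cell number. Independent differentiations will be my replicates. If purity stays poor, I will describe the results as mixed-culture measurements.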